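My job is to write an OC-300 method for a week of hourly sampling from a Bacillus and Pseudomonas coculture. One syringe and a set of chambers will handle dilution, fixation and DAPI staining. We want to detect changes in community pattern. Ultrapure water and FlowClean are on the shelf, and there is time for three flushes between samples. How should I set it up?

With everything passing through the same hardware, I can err in either direction. Too gentle a flush leaves old material behind, while too fierce a one may leave chemicals that alter the new material.

Water alone probably misses adherent cells. Neat or 10% FlowClean can distort the fingerprint, probably by lingering into the next incubation, and I'd read that as just the community change we're looking for. Full strength hardly improves on water for removal, either.

So the first flush will be 1% FlowClean, 5 mL in 495 mL of ultrapure water, right through to the cytometer connection. The other two will be ultrapure water. Beforehand, I'll check each species against manual staining and run ten culture and blank pairs, expecting about 1–4% carryover.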